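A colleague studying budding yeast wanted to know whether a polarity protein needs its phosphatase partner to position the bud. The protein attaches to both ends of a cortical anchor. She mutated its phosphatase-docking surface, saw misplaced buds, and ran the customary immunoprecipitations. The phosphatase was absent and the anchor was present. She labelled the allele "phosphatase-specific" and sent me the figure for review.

Test each end of the anchor separately, I replied. An intact anchor can come down through one end even after the mutation has destroyed binding to the other.

Use the same normal and mutant proteins as in the budding assay, and precipitate them with anchors lacking either end, keeping intact anchor alongside. Check that inputs are similar. A shortened anchor recovered only by the normal protein reveals a second defect, so misplaced buds could reflect faulty anchoring, missing phosphatase, or both. Keep the label only if each end still binds the mutant.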